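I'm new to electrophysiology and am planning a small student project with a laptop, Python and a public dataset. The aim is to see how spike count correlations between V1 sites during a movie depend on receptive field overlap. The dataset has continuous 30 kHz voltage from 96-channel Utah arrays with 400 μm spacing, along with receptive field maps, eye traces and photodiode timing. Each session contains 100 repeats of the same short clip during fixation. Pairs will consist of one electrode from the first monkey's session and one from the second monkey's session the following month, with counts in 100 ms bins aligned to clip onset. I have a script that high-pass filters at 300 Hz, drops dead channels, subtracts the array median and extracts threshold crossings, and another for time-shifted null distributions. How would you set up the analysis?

Because each pair spans two monkeys recorded a month apart, what links its electrodes is the movie. You will therefore be measuring signal correlation, the similarity of stimulus-driven responses. Noise correlation, the shared trial-to-trial fluctuation often meant by "spike count correlation," requires simultaneous recording. Your question still makes sense, provided both animals saw the same clip at the same position and scale.

This pairing removes several usual worries. One neuron's spikes cannot appear on both electrodes. Median subtraction can spread a little signal among channels of one array, but cannot carry it into the other animal's data. Shared electrical noise and arousal are likewise excluded unless they are locked to the clip. I see no reason to add spike sorting or change your preprocessing.

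The response to clip onset does reach both recordings and may make even nonoverlapping sites correlate, as may broad brightness changes. The informative result is therefore how correlation changes with overlap. Small eye movements will probably weaken that relationship rather than create it. What I cannot tell is how much the two arrays' receptive fields overlap, and a narrow range would make a flat result inconclusive.

Start by plotting both sets of receptive fields in degrees from fixation and computing each pair's overlap as shared area divided by combined area. If there is a useful range, run your script on each session, align to the photodiode, and average the 100 ms counts over trials with good fixation. Correlate those mean time courses for every pair and plot correlation against overlap. Compare the slope with your time-shifted null, shifting all of one monkey's channels together, since pairs sharing an electrode are not independent. Report the outcome as signal correlation between multiunit sites in these two animals.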